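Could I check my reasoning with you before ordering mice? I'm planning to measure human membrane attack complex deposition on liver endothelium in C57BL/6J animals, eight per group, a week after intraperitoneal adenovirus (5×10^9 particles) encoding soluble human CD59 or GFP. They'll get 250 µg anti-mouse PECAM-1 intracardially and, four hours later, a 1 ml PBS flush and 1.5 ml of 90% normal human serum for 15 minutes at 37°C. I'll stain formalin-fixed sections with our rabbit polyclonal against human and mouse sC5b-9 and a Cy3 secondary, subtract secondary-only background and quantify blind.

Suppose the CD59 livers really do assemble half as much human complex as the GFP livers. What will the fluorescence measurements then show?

Let's follow everything that could end up carrying Cy3. We start with adenovirus, which can activate mouse complement, and our antibody sees mouse complex too. However, that activation is mainly early, leaving a week for clearance. Anti-PECAM-1 could add fresher deposits, but mouse endothelium regulates its own complement, and C57BL/6J terminal activity is comparatively weak. We then flush out most circulating material and expose antibody-coated endothelium to nearly neat human serum, which should dominate deposition.

Secondary-only subtraction won't remove any mouse deposits, so let's size them. If we call the human signals 100 and 50, a shared background of 10 gives a ratio of 0.55, and 25 gives 0.60. Mouse signal would have to equal the GFP group's human signal to reach 0.75, which seems unlikely.

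At staining, our polyclonal may also recognise incomplete complexes arrested by CD59. These lack polymerised C9 and should stain less, so we would expect some further compression without losing the difference.

We should therefore see clearly lower fluorescence in CD59 livers, roughly half to two-thirds of the GFP value with unsaturated imaging. Your reasoning holds, and a few identically treated mice given heat-inactivated human serum would measure the mouse contribution.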